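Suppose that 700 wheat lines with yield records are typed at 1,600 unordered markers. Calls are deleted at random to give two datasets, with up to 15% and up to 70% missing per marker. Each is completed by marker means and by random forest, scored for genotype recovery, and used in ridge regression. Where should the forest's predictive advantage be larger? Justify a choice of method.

Recovery is scored locally, at each marker, but prediction is global. A method can add very little at any one position and still add something worthwhile over many.

With few gaps, observed calls already describe relationships well, leaving little to improve. With many, means shrink lines strongly toward the average, and the forest's faint signals probably combine to restore some relationship information. Reasoning from recovery alone would thus dismiss the forest where it has most to offer.

Expect worse recovery but a larger predictive advantage at 70%, although a gain is not guaranteed. Even a median R² near zero would not exclude one. At 15%, means should suffice. For the sparse dataset, start with the forest, compare it with means on identical, repeated cross-validation folds, and select on the correlation between predicted and observed yield.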